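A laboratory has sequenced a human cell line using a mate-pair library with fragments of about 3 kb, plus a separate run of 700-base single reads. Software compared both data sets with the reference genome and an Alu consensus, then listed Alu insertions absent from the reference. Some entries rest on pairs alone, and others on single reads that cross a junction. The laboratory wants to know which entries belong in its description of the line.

**How do these calls arise?** Uniquely placed sequence is linked to Alu-like sequence. That can mean a new insertion, a reference Alu reached by an unusually sized fragment, or Alu's ancestor, 7SL RNA.

**What does masking only Alus miss?** It misses 7SL copies, which are classed as srpRNA. Exclude every candidate within 200 bp of a 7SLRNA annotation.

**How wide should the Alu padding be?** Use about one fragment length, here 3 kb, for pair-only calls. That hides much of the genome, so exempt calls with long, uniquely anchored split reads, which do not depend on fragment length.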